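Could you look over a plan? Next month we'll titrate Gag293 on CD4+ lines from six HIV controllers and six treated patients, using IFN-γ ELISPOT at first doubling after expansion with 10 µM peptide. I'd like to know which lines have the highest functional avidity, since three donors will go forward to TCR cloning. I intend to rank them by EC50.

Keep diluting until every line falls to background, and note the last concentration giving at least double the no-peptide count. Start with 4 µM to about 10 pM. Controller lines often respond much further down than patient lines with similar EC50s, probably because they contain the uncommon high-avidity cells you're after.

Sheer response size also prolongs positivity, so express each background-subtracted curve as a fraction of its own top response. Take the donors who still lead at low doses. If those curves all overlap, go with your EC50 ranking.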